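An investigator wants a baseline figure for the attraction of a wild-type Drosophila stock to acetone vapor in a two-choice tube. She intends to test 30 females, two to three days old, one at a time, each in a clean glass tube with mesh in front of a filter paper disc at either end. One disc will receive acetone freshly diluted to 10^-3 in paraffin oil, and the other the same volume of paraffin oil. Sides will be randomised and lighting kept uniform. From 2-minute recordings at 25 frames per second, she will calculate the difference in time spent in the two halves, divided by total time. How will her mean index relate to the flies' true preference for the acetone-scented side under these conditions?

Let's write down what she calculates: time on the acetone side minus time on the solvent side, divided by total time. A fly spending 60 percent of its time on the scented side scores 0.2. Random sides and uniform light remove directional bias, clean tubes remove traces of earlier flies, and the mesh prevents tasting. We then need to know whether the choice lasts through the recording.

Acetone is volatile, so could it spread until the halves smell alike? Its diffusion coefficient in air is roughly 0.1 square centimetres per second, giving a spread of about 5 centimetres in two minutes. In a tube roughly 10 to 15 centimetres long, a gradient takes a couple of minutes or more to relax, and continued release from the oil helps sustain it. We expect some flattening, but the scented half should remain richer. Erasing the choice would take a very short tube or a long wait after loading the discs, and neither is indicated. With fresh solution and a prompt start, the changing gradient is simply part of the conditions she is measuring.

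Could two minutes instead mostly record where each fly started? A fly walking at roughly a centimetre per second can cross the tube several times, and 25 frames per second easily resolves those crossings. An inactive fly may give an extreme score, but with sides randomised, its starting position favours neither disc. Most flies would have to stay put for this to obscure the preference, which is unlikely in healthy young wild types.

So we expect her mean index to be a fair estimate of the true preference under these conditions, with positive values indicating attraction and negative values avoidance. If individual scores have a standard deviation of roughly 0.4 to 0.5, her standard error will be just under 0.1. She can use it as her baseline for this dilution, tube and duration.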